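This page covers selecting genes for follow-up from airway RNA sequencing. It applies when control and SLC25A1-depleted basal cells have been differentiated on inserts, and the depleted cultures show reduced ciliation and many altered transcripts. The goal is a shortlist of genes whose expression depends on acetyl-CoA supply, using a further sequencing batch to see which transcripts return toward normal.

Most people would sequence ACSS2-plus-acetate cultures as the corrected condition. Despite higher total acetyl-CoA, these will probably be even less ciliated, so real targets would be discarded.

1. Express SLC13A5 in depleted cells, because citrate otherwise enters poorly.
2. Prepare cultures with and without citrate to isolate its effect.
3. Verify increased intracellular citrate and improved ciliation before sequencing, because correction cannot be assumed.
4. Shortlist transcripts that citrate moves toward control levels, accepting incomplete shifts because rescue is partial. Treat them as candidates, since some merely track ciliated cell numbers.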